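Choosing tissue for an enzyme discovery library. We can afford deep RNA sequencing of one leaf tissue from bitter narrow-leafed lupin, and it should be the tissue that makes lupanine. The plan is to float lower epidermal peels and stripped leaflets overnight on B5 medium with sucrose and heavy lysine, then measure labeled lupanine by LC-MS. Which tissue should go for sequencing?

1. Label intact leaves, and peel only at harvest. In the one bitter cultivar for which this is known, lower epidermal peels lose nearly all their alkaloids within six hours in B5 feeding medium. An overnight float could make you discard the very tissue you need.
2. Supply 5 mM ¹³C₆,¹⁵N₂-L-lysine in water continuously through the petiole, with unlabeled lysine for controls. This labels lupanine successfully, though its superiority to peel feeding is unproven.
3. Peel replicate leaves at 0, 6, 10, 18 and 24 hours. Freeze peel and remainder separately at once to preserve their contents.
4. Measure labeled and unlabeled lupanine, expecting the peel to lead in labeled product and percent labeling from about 10 hours. Compare labeled lysine too, since better supply could explain a lead.
5. Run qPCR for known biosynthetic genes on freshly frozen fractions, and mass spectrometry imaging at 6 and 10 hours, because feeding cannot exclude rapid import.
6. Sequence the tissue that labeling, expression and imaging jointly support.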